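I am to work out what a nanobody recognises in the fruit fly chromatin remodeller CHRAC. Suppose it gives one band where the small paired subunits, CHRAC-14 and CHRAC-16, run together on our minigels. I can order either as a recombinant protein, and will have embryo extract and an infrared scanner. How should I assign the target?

Any test of one subunit at a time would take the antigen out of its usual company. That tends to weaken binding whenever neighbours provide part of the surface or keep it folded. I think of malaria coat protein on beads, which needs far more antibody to trigger engulfment than live parasites do, perhaps because the natural arrangement is lost.

My isolated subunits would be the beads, and two blanks could make me discard both candidates. For this pair, that is only a suspicion.

Still, a histone nanobody can give one clean band while requiring the H2A–H2B dimer, probably rebuilt on the membrane, so my band needn't belong to one chain. I'll blot each subunit and their equimolar mixture on the same minigel, starting at 0.5–1 µg each, alone or mixed. A reactive single would settle it. If only the mixture reacts, I'll overlay each blotted subunit with the other in solution, and run an ELISA on both singles and the assembled pair.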